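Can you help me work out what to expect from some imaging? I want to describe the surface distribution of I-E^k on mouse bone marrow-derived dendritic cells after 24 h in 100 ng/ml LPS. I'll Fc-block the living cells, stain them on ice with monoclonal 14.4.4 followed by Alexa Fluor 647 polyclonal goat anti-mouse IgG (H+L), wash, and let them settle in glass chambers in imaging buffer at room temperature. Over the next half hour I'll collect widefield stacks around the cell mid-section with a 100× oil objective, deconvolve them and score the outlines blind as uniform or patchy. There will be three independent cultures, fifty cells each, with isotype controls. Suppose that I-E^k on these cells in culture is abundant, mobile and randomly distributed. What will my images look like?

Your primary antibody is a bivalent IgG, so it can link two I-E^k molecules. The polyclonal secondary is also bivalent and recognizes several sites on each primary, so it can join those pairs into an extended lattice. On ice, membrane movement is slowed and endocytosis largely stops. Once the living cells reach room temperature, the bound complexes move more freely and continue cross-linking, gathering into patches within minutes. An abundant, mobile protein is especially susceptible, and your half hour gives it ample time.

Your images will therefore probably look patchy, even though I-E^k started out randomly distributed. Expect beaded outlines, with bright spots or arcs separated by dimmer membrane. Cells imaged later may have coarser patches, and possibly some caps or internalized puncta. Undisturbed, abundant random molecules would give a nearly continuous rim at this resolution, apart from brighter regions at folds and dendrites.

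Your controls won't reveal the cause. Fc block and isotype controls address unwanted binding, whereas this patching comes from specific binding. Blind scoring of three cultures will simply reproduce it.

To see the native distribution, fix before staining, using formaldehyde with a little glutaraldehyde to immobilize membrane proteins, and check that the epitope survives. Alternatively, stain live cells with a directly labeled monovalent 14.4.4 Fab and no secondary. A membrane dye will identify brightness due to folds. Either approach should give much smoother outlines than your current protocol.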